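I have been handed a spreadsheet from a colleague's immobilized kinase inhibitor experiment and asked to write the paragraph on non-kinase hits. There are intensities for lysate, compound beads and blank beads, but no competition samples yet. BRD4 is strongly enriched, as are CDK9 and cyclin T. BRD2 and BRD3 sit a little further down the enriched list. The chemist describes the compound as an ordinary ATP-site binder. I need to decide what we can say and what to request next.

My first thought is that CDK9 brought BRD4 along. But a broad kinase matrix would collect CDK9 regardless, and that story leaves out BRD2 and BRD3, which have no C-terminal motif for recruiting CDK9-cyclin T. A ligand sitting in bromodomain pockets would account for all three.

Does the chemistry argue otherwise? I see no classic acetyl-lysine mimic, but that excludes nothing. Inhibitors as different as VI16743, linkable SB203580 and LY294002 enrich this trio. I should look up our compound's record too, remembering that for most such ligands the evidence stops at enrichment.

Since all three exceed the blank beads, I will call them putative direct binders, probably through their bromodomains, with indirect capture not excluded.

Then I will request three separate titrations. Free compound will tell me only whether capture is specific. A BET inhibitor should strip the trio off if I am right, while MgATP should leave them behind as it displaces CDK9. If BRD4 instead follows CDK9's curve with MgATP, I will change its label to indirect.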